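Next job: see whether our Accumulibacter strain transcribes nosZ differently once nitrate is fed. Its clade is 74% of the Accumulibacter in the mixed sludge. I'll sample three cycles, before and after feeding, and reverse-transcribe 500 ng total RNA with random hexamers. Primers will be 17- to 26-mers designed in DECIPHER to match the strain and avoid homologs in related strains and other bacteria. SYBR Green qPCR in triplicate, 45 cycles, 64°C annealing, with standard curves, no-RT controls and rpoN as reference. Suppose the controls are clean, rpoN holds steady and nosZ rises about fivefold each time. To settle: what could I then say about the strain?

We can start at the sampling tube, because the sludge is still alive there. Air exposure and slow pelleting can alter denitrification transcripts within minutes, so we preserve samples promptly. To manufacture our result, though, handling would have to favour nosZ over rpoN about fivefold, specifically after feeding, in all three cycles. With matched handling, that is unlikely.

Next come extraction and reverse transcription. Lysis and columns recover RNA unevenly, carried-over sludge material can inhibit enzymes, and random hexamers spend most of their effort on ribosomal RNA. Fixing the input at 500 ng also ties our signal to the whole community's RNA. These effects should fall similarly on both transcripts, and the steady rpoN argues against a large shift. Any preference in priming between the two genes largely cancels in the before-and-after comparison, while the clean no-RT controls exclude meaningful genomic DNA.

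Then we have SYBR Green, which reports any double-stranded product, and 45 cycles give stray products time to appear. Could we be reading a neighbour's nosZ? The 74% figure describes a clade within Accumulibacter, so it doesn't establish specificity. That comes from primers chosen against the homologs and the stringent 64°C annealing. For a mismatched template to explain the rise, it would have to contribute roughly four times our entire baseline signal despite amplifying poorly. That is unlikely, and clean controls argue against primer dimers. Melt curves and an amplicon sequence would be easy confirmation, although near-identical relatives would still be counted with our strain.

We could therefore say that the strain, as resolved by these primers, reproducibly has about fivefold more nosZ transcript relative to rpoN after nitrate feeding, consistent with increased transcription. That answers our question. It doesn't tell us whether the trigger is nitrate itself, a downstream intermediate or an accompanying change in the cycle, nor how fast the strain reduces nitrous oxide.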